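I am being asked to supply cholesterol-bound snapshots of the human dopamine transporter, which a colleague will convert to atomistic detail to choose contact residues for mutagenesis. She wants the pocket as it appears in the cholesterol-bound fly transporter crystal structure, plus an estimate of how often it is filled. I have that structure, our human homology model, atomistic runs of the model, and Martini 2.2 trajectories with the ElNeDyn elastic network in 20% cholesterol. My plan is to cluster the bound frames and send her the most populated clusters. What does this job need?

Her residue list will inherit whatever pocket I send, so the side chains come before the clustering. In monoamine transporters simulated with Martini 2.2 and ElNeDyn, a core-facing tyrosine, Y274 in this protein, swings out into the membrane, and cholesterol binding at the crystallographic site changes considerably. My biggest cluster could therefore show a different pocket from the one she wants. A steady backbone RMSD would not tell me which way the ring points.

She wants the core-facing state, so I need runs with Y274 held inward.

1. I will map the atomistic starting structure to beads and choose a core backbone bead that Y274 points toward. The distance from the tyrosine's outermost bead to that bead is x, and its value in the mapped structure is x₀.

2. I will plot x throughout the existing trajectories to see when the ring leaves.

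3. I will add a distance restraint, V = ½k(x − x₀)², as the first form to try, because an internal distance leaves the protein free to tilt and diffuse. My starting k is RT/σ², where σ is the standard deviation of that distance in the atomistic runs. At 310 K, a σ of 0.05 nm gives about 1000 kJ/mol/nm².

4. I will restart from the inward orientation and keep the restraint on through equilibration and production. Another plot of x will confirm that it holds. I will adjust k only to reproduce the orientation, never to get more bound frames.

5. I will calculate occupancy, the fraction of time the site holds cholesterol, identically for the restrained and original runs.

With the tyrosine inward, this site is filled roughly half the time or more at 20% cholesterol, so I should have plenty to cluster. Experiments support the site, although the accuracy of that fraction is unsettled. I will send her clusters from the restrained runs, with both occupancies and a description of the restraint.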